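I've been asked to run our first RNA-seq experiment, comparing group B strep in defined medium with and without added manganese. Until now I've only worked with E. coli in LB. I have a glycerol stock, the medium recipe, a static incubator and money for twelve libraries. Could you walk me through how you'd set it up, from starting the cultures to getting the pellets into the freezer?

I'd run six biological replicates per condition, splitting each starter between medium with and without added manganese, and harvest in mid exponential phase. Your static incubator suits GBS, but arrange BSL-2 approval and training first.

1. Streak the stock on blood agar and incubate overnight at 37 °C. Expect much smaller colonies than E. coli.
2. Prepare one batch of medium, leaving out any manganese in the recipe, and use plasticware to limit stray metals. Make a fresh, filter sterilised manganese chloride stock.
3. Run pilot growth curves with 0, 10, 50 and 100 µM added manganese, preparing starters as in step 5. Choose a dose that neither precipitates nor inhibits growth. If the unsupplemented culture barely grows, use a low baseline, around 1 µM, so you aren't mainly measuring starvation.
4. Extract a practice pellet. GBS is much harder to lyse than E. coli, so use bead beating, and aim for a RIN of 8 or above.
5. For the real run, grow six separate colonies overnight in Todd Hewitt broth. Avoid long stationary incubations, as acid reduces viability. Dilute into fresh broth, grow to an OD600 of about 0.4 and save a pellet, then wash the rest twice in baseline defined medium to limit manganese carryover. Skip overnights in defined medium, which can select mutants of the fatty acid synthesis repressor FabT and so skew expression.
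6. Dilute each starter to an OD600 of about 0.03 in two tubes of prewarmed defined medium, 20 mL each, one with manganese. Three pairs on each of two days is manageable.
7. Harvest at matched OD, usually 0.3 to 0.4, or below half the final OD in your pilot. Invert gently before reading because the chains settle.
8. Mix 5 mL of culture straight into 10 mL of RNAprotect Bacteria, vortex and leave for five minutes at room temperature. Spin at 5,000 g for ten minutes, drain thoroughly and freeze at minus 80 °C.

Freeze a spare pellet from every culture, and streak each culture to check purity before paying for libraries. Your strain and recipe may not select fabT mutants, but check by Sanger sequencing the gene from starter and harvest pellets, looking for changed or mixed peaks.

This design measures expression after three to four doublings in each condition. If you want the immediate response, split exponential cultures, add manganese to one half and harvest both after 15 minutes.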